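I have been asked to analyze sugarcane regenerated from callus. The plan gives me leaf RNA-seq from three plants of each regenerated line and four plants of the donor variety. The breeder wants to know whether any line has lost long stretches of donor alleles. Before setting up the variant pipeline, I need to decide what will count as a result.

My three replicates are three different plants out of tissue culture, so they may be different genotypes. If I intersect their calls, one plant that keeps the alleles wipes out a loss, even one that most of the line carries. The evidence for this comes from a single chromosome in one triploid banana line, but I have no grounds to excuse sugarcane.

I'll run each plant against the donors alone. I need sites heterozygous in all four donors, depth above 10 and at least six reads per called allele. Then I'll map the newly homozygous sites and keep runs across neighboring genes, even from one plant. With so many chromosome copies, a blank plot won't rule out a lost copy.

Any run needs DNA confirmation, since it could be silencing. Nobody has shown which sampling scheme is best, so I'll borrow the suggested one: roots from about 50 plants for frequency, plus leaves, stem and roots from three plants for chimerism, alongside donor tissues.

I'll save intersection for variety-identifying SNPs. The breeder gets one plot per plant.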